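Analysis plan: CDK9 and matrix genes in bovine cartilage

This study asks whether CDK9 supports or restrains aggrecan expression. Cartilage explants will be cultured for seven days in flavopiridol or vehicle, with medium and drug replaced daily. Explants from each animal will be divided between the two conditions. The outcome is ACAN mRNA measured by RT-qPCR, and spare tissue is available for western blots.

Sampling will take place at 3, 8, 24, 72 and 168 hours, with RNA and protein from both conditions. Day seven alone could give the wrong sign, because inhibition can fade despite redosing and transcripts can overshoot after an initial fall.

Blots will cover polymerase II phospho-Ser2, total polymerase II, CDK9 and a loading control. For each animal and time, we will calculate R = (phospho-Ser2/total polymerase II in drug) ÷ (phospho-Ser2/total polymerase II in vehicle).

The primary result will be the ACAN change at the earliest time when R is clearly below one. A return of R towards one will suggest adaptation, with increased CDK9 counted only as support. A later reversal in ACAN will be labelled possible rebound whatever the value of R. We assume no timetable for recovery in cartilage, and this series will test whether it occurs.

We will check the direction by CDK9 knockdown in chondrocytes, quantifying protein loss. If early samples fail, we will report only a response to prolonged exposure, which may reflect compensation or restored activity.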